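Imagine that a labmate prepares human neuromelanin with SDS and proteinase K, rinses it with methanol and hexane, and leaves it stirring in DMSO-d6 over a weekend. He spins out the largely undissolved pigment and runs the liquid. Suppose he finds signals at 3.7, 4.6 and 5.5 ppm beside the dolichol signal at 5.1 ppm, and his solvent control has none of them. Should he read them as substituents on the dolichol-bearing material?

The first extract of a barely soluble solid can be dominated by minor soluble components, however clean the solvent control. In these preparations, his three signals disappear on re-extraction and belong to smaller molecules, possibly residual protein, that are not covalently attached to the dolichol-bearing material. He should extract that pellet three times in all with fresh solvent, acquire identically and compare peaks against 5.1 ppm. Washout would not prove foreign origin, nor would persistence prove bonding. He should abandon the substituent reading and assign from the later extracts.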